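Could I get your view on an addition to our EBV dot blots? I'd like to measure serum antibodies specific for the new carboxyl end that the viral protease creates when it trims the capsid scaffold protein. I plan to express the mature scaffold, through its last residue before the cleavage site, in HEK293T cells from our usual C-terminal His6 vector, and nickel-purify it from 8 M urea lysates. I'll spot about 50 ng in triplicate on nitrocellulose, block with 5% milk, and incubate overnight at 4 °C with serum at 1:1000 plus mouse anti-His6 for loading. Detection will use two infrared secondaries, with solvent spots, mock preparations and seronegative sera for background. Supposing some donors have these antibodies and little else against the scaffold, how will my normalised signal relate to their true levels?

Let's draw the end that the protease leaves: the last few scaffold residues, finishing in a free, negatively charged carboxylate. An antibody specific for that end recognises both the side chains and the fact that the chain stops there. That is how it distinguishes the cleaved protein from its precursor.

Now we draw our construct underneath. We have the same residues, but the last one is joined by a peptide bond to any vector linker and six histidines. The carboxylate is gone, and extra chain occupies the space where the antibody would close around the terminus. To these antibodies, our antigen looks uncleaved, so we should expect most or all binding to be lost.

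Could trimming in the cells rescue us? It would have to remove the tag at exactly the right bond, without the viral protease present, and nickel purification in urea would then select against those molecules. We might also wonder about denaturation by urea, but a short terminal epitope is largely linear, so that is a minor concern.

Our controls would give no warning. Anti-His6 would show good loading, the backgrounds could be clean, and donors with antibodies to internal scaffold epitopes could even give convincing positives.

For the donors we care about, then, the normalised signal will sit near background regardless of their true levels, and we would wrongly call them negative. We should move His6 to the N-terminus and put a stop codon immediately after the last mature residue. Alongside it, we can spot a version extending past the cleavage site, or the C-terminally tagged protein, and take the difference as end-specific binding. To confirm it, a peptide ending in the authentic free acid should compete away the signal, while an amidated or extended peptide should compete poorly.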